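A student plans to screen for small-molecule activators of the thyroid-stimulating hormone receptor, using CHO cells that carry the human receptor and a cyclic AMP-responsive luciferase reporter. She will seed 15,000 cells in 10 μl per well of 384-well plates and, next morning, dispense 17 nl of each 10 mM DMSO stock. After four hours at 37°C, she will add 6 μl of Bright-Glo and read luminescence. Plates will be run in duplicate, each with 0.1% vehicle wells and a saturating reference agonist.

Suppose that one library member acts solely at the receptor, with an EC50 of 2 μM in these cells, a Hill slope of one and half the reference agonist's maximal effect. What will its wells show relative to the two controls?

The wells should read a little under halfway from vehicle to the reference agonist. Adding 17 nl of 10 mM stock to 10 μl gives about 17 μM. With an EC50 of 2 μM and a Hill slope of one, the compound reaches 17/(17 + 2), or about 89%, of its own maximum, which is half that of the reference.

The accompanying DMSO could distort this if it impaired the cells or the reporter. However, its concentration is only 0.17%, and CHO reporter assays generally tolerate roughly 0.5% to 1%, especially for just four hours. The vehicle wells already contain 0.1%, so the unmatched amount is 0.07 percentage points, far too little to shift a response of this size appreciably. Bright-Glo is added after the response has developed and dilutes all wells equally.

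The calculation therefore stands. Both duplicates should show clear activation, at about 45% on a scale where vehicle is 0% and the saturating reference agonist is 100%.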